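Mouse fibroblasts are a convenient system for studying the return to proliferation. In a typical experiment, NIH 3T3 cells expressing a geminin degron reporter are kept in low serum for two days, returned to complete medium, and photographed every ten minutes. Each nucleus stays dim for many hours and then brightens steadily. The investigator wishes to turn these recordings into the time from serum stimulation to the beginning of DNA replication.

The brightening reports inactivation of APC/C-Cdh1, and its relation to replication must be established for the condition being studied. The two roughly coincide in cycling cells. In human MCF10A cells recovering from mitogen starvation, however, EdU incorporation becomes detectable about an hour after the rise begins, so the reporter alone calls entry early. Replication stress may contribute, but the cause is unproven. The figure has limited support from a single line, and the delay in mouse fibroblasts should be measured as follows.

1. Film serum-restored and continuously growing wells side by side, recording the release time.
2. When many cells are entering S phase, add EdU for 10–15 minutes and fix at once. Detect the EdU and match each nucleus to its recording.
3. Fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained rise. Here a and b describe the baseline, c is the added slope, and t0 is onset. Keep this detector for all analyses, since changing it changes the delay.
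4. Group cells by fixation time minus t0. Begin with bins of 20–30 minutes and aim for over 50 cells in each.
5. Plot median EdU per bin for each condition. The delay, d, is the time at which the median climbs above that of reporter-low G1 cells and stays there.
6. Confirm that d is close to zero in growing cultures and similar between replicates. Examine individual EdU values on a log scale, because medians can conceal early starters and very slow synthesis may go undetected.
7. Calculate entry time as t0 + d − release time.

The result estimates when synthesis becomes detectable in the population, and individual cells will vary. Measure d again for later cycles, another reporter, or release from contact inhibition. Label any uncorrected times as APC/C-Cdh1 inactivation.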